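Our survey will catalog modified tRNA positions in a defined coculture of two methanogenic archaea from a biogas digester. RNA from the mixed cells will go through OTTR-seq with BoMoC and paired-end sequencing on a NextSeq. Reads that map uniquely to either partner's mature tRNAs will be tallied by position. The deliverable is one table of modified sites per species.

Within each species, we will test sites against the 75th percentile of rates for their reference base. High-confidence calls will need adjusted p < 0.05 plus misincorporation exceeding 10% (G, C) or 5% (A, U). Remaining significant sites will be listed as moderate-confidence candidates.

A flat 5% rule is too permissive because ordinary G/C background frequently surpasses it. Testing alone cannot compensate, since abundant reads make the noisiest unmodified positions significant. As these thresholds are provisional for new organisms, we will inspect each base's background distribution and raise them where needed.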